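Does a pure starting compound guarantee the identity of what comes out? A quinoline N-oxide bound in a protein crystal can have its oxygen shift from nitrogen to carbon, probably under the X-ray beam. Modelling what was in the bottle then gives the wrong isomer and hydrogen bonds.

Peptides labelled with TMAB tags for mass spectrometry can also change unexpectedly. Impurities in the reagent iodinate some residues, draining the expected signal as though an enzyme had cut the peptide. In both cases, a necessary treatment reaches a group that nobody meant it to touch.

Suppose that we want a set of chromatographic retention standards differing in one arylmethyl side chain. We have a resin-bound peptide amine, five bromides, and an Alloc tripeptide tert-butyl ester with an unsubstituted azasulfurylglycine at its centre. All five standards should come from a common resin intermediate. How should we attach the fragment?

Attachment requires making an uncommon backbone highly reactive, so acid activation corresponds to the beam or the label. The vulnerable feature is the hydrogen on the sulfonyl-bound hydrazide nitrogen. Probably through its removal, the fragment can split, and mainly the N-terminal residue joins the resin. All five standards could then be dominated by the same deletion peptide. A crystallographer can revise the model afterwards, whereas we must shield that nitrogen beforehand.

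1. Leave Alloc in place. Install Fmoc with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane, for 1 hour on ice and 18 hours at room temperature. Purify.
2. Free the acid with 1:1 TFA/dichloromethane for 1.5 hours.
3. Couple with acid, DIC and HOBt (1.25 equivalents each) for 18 hours. Cap, and confirm intact attachment by LC-MS.
4. Remove Fmoc with 20% piperidine, divide the resin, and alkylate with tetraethylammonium hydroxide and bromide (3 equivalents each).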